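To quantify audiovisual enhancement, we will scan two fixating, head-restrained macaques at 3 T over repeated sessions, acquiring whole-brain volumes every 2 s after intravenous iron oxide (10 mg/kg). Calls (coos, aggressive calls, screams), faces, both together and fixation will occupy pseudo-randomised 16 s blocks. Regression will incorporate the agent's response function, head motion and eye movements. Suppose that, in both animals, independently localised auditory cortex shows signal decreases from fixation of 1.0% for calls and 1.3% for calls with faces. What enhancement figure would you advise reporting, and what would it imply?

Report a 30% enhancement, calculated as (1.3 − 1.0)/1.0, alongside the absolute difference of 0.3 percentage points and each animal's confidence interval across sessions. It implies that seeing faces increases auditory cortex's response during calls.

Iron oxide darkens the image as blood volume rises, so the larger decrease is the stronger response. The region was localised independently, the order was pseudo-randomised, head and eye movements were modelled, and both animals agree.

Screams and threats might alter heart rate, but to explain this result, adding faces would have to produce an extra systemic change in cerebral blood volume sustained across blocks. The same emotional calls occur in both conditions, cardiac pulsation is not locked to the 16 s blocks, and autoregulation buffers modest circulatory changes. At this dose, the agent also suppresses signal from large vessels, weighting the measurement towards the local microvasculature. Heart rate is therefore an unlikely explanation, and the figure can stand as audiovisual enhancement of the blood-volume response in these two macaques.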